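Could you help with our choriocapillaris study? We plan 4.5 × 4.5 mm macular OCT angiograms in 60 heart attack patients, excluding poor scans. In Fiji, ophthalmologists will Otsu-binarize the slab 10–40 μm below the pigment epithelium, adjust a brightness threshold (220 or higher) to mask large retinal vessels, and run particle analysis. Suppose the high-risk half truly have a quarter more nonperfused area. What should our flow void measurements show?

The high-risk group should show a larger total flow void area. As an illustration, 20% of the analysed area in low-risk patients would correspond to about 25% in high-risk patients. Mean void size will probably rise too, while the count could go either way because enlarging voids merge.

Could Otsu thresholding erase that difference, given that it picks a new cutoff for every image? It would if it forced a fixed proportion of pixels to be dark, but it finds the best split between dark and bright classes, so extra nonperfused tissue still adds dark pixels. Shifts in the cutoff, speckle and limited lateral resolution can shrink the measured difference, but are unlikely to remove it in good scans. Make the 220 vessel mask on a greyscale copy, since a binary image holds only 0 and 255, and exclude that area in the same way for both groups.

The expected result therefore holds: more flow void area in the high-risk half, though the measured excess may fall short of a quarter.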